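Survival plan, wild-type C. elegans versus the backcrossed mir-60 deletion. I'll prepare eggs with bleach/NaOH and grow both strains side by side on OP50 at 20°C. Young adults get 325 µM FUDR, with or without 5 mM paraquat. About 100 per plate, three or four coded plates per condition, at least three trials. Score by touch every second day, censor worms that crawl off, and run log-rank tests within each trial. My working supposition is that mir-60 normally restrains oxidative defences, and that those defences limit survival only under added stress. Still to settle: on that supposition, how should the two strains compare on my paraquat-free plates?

If mir-60 restrains oxidative defences, deleting it should raise them. That extends survival only where those defences are limiting, which on my supposition means under added stress. The mutant should therefore outlast wild type on 5 mM paraquat, but gain nothing from its spare capacity without it.

Could the 325 µM FUDR count as added stress, given that it is on the paraquat-free plates too? FUDR can influence lifespan and stress resistance, sometimes depending on genotype. To separate these strains through my proposed mechanism, though, it would have to make oxidative damage a limit on survival. Its main action is to block thymidylate synthesis and DNA replication, and I am adding it to young adults whose somatic divisions are finished. Both strains get the same dose at the same stage, so it gives me no good reason to change the prediction. Bleaching, food and temperature are also shared.

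I'll compare median survival as well as the log-rank results, since a nonsignificant test alone doesn't establish equality. Small differences that change direction between trials would be ordinary scatter, whereas a reproducible gap would suggest that my supposition is incomplete.

On the paraquat-free plates, I expect the two strains to survive about equally well, with largely overlapping curves, similar medians of roughly two to three weeks, and a hazard ratio near 1.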